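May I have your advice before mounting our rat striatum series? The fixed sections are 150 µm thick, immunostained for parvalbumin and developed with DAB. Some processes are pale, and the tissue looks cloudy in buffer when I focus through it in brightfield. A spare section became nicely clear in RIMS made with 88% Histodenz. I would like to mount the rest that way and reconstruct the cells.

A quick verdict based on pale staining and 88% Histodenz would wrongly reject a medium that suits your sections. That concern belongs to fluorescence work. Histodenz is iohexol, which increasingly dims xanthene dyes such as fluorescein and Alexa Fluor 488 as more is added. For faint labels of that kind, one reduces the iohexol and makes up the refractive index with other ingredients, as in OPTIClear.

Your label is DAB, a deposit that you see because it absorbs transmitted light. There is no fluorescence to lose, and reducing scatter should make the processes easier to follow.

Go ahead with your RIMS. Wash the sections in PBS, immerse them with gentle rocking for as long as the spare needed to clear, and mount them in the same solution. Use spacers so that the coverslip does not compress the cells, and seal the edges against evaporation. Set up Köhler illumination, collect focal stacks through the full thickness with consistent lamp and camera settings, and reconstruct the cells as you normally would.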